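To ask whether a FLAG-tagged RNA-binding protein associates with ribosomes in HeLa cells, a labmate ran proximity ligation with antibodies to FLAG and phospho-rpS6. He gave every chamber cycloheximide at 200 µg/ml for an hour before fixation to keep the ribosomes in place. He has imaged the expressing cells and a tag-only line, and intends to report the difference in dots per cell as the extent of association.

That difference could badly understate the association, or suggest that none exists. Such a long, strong block can leave ribosomes on mRNA while a translation-dependent partner is lost. It can also induce eIF2α phosphorylation, which signals initiation arrest. Switching to emetine carries the same risk.

He should rerun the experiment with four arms:

- Vehicle supplies the reference, because fixation alone can capture the association.
- Cycloheximide at 100 µg/ml for 15 minutes at 37 °C, followed by prompt fixation, is the candidate preservative.
- His original treatment becomes a disruption control.
- Puromycin tests disruption by dismantling translating ribosomes.

For each drug, he should compute (drug − tag-only)/(vehicle − tag-only) from dots per cell. Sister cultures need blots for FLAG and for the phosphorylated and total forms of eIF2α and rpS6. The mild arm passes if its ratio is close to one without extra eIF2α phosphorylation. Failing that, he should cut the dose or time, or use no drug.

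Support for this pattern is limited to one protein, and eIF2α phosphorylation has not been shown to cause the loss.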